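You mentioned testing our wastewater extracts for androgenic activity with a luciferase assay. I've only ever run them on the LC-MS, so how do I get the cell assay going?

I'd use a stable androgen reporter line, ideally borrowing a colleague's culture hood and luminometer. AR-EcoScreen has a protocol in OECD Test Guideline 458. MDA-kb2 also works but responds to glucocorticoids too.

Seed about 10,000 cells per well in white 96-well plates, using phenol red-free medium with 5% charcoal-stripped serum to remove background hormones. Next day, add serial dilutions of extract exchanged into DMSO, keeping DMSO at 0.1%. Include vehicle, an extraction blank and a dihydrotestosterone (DHT) curve from 1 pM to 10 nM, all in triplicate. After 24 hours, add luciferase reagent, read and calculate DHT equivalents.

Get the standards working first. Check viability and test DHT-spiked extract, since toxicity and antiandrogens can mask activity. Leave out your labelled LC-MS steroid standards, which are biologically active.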